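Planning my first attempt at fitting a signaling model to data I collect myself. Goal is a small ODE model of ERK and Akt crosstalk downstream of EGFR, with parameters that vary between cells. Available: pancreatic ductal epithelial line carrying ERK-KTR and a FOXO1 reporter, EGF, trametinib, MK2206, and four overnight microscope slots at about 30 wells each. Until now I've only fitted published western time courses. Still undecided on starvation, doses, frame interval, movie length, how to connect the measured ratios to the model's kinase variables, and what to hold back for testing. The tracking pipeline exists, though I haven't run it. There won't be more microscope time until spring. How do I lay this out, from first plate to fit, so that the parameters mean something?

Use the first night as a pilot, two for fitting and the last for testing. Before any of them, run the tracker on existing images, then simulate your design and check that you can recover known parameters. Fix or combine those you can't.

Start with four to six hours without serum or supplements in low-fluorescence medium. Image every three minutes, with one hour of baseline and eight hours after EGF. Add a far-red nuclear stain if you lack a marker.

- On night one, compare short and overnight starvation with 0, 0.1, 1, 10 and 100 ng/mL EGF, and check pretreatment with 100 nM trametinib, 1 µM MK2206 and ideally a second Akt inhibitor, such as ipatasertib. Analyze this completely before continuing.
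- On night two, run six informative EGF levels, including zero, with vehicle, trametinib or MK2206 added an hour beforehand. Use spare wells for duplicates.
- On night three, repeat key conditions, add partial inhibitor doses, and give inhibitors about 90 minutes after EGF, provided the pilot responses last that long. The decays constrain off rates, and the opposite reporter reveals crosstalk.
- On night four, test two-step EGF additions and partial inhibitor combinations, with predictions saved beforehand. If an earlier night fails, repeat it here and hold out whole conditions instead.

Every plate needs vehicle, saturating EGF and double-inhibitor wells to align days. Finish movies with both inhibitors for an hour to estimate each cell's floor.

Model each background-subtracted cytoplasmic-to-nuclear ratio as a floor plus a saturating function of kinase activity, with a translocation lag. Keep activities relative, since ratios can't give concentrations. Matched pERK and pAkt westerns help separate reporter lag from signaling, and check that apparent crosstalk reaches Akt itself, since FOXO1 has other inputs.

Early FOXO1 export can be partly Akt-independent, which your model would mistake for Akt activation or crosstalk. This lasts about an hour in starved mammary cells given EGF plus insulin, but your system may differ. Fit FOXO1 responses only from when the pilot's Akt-inhibited traces stay near baseline, and use pAkt westerns for anything earlier.

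Fit population responses first, then use a mixed-effects model with shared rate constants and two or three lognormally varying quantities, such as receptor abundance. Inspect single traces before averaging, because asynchronous pulses disappear in means. Finally, interpret only parameters with bounded profile likelihoods that agree between nights.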